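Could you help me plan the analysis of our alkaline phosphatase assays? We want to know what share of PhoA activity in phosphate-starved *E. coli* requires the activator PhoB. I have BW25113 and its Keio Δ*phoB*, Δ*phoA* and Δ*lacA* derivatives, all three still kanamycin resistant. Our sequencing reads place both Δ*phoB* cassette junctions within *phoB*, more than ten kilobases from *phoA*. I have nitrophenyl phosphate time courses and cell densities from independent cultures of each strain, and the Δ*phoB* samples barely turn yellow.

You can use the ordinary comparison of mutant and parent. A library knockout misleads when the replaced DNA includes part of the target gene or its control region, which is a particular risk for adjacent, divergently transcribed genes. Your junctions lie within *phoB*, many genes away from *phoA*, so this deletion has left the target intact and needs no rebuilding.

1. Confirm from your records that all cultures had the same medium, starvation period and assay temperature, since induction depends strongly on phosphate supply.

2. Subtract the reagent blank and fit a slope to the linear part of each time course. Divide by cell density and sample volume so that differences in growth do not pass for differences in expression.

3. Average any repeated readings within a culture. Treat the independent cultures as your replicates.

4. Compare Δ*lacA* with the parent. Similar activities indicate that the cassette itself has little effect on the assay.

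5. Take Δ*phoA* as the background contributed by other phosphatases, and calculate the dependent fraction as (parent − Δ*phoB*) / (parent − Δ*phoA*). Do this for each set of cultures grown together, and report the mean with its uncertainty.

6. State that the calculation assumes equal background in all strains. If you have reason to doubt that, for example because Δ*phoB* reads consistently below Δ*phoA*, measure a Δ*phoB* Δ*phoA* double mutant. The fraction then becomes 1 − (Δ*phoB* − double mutant) / (parent − Δ*phoA*).

7. For routine confirmation, supply *phoB* alone on a plasmid and look for restored activity, with an empty vector as the control.

If the fraction is close to one, you can conclude that nearly all PhoA activity requires PhoB under your starvation conditions.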